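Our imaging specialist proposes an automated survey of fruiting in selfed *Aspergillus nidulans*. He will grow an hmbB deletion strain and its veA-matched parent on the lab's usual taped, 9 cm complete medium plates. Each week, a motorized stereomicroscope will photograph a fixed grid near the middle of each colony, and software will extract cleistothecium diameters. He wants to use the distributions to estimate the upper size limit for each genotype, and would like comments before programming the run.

Change the cultures to 40–45 mL of complete medium per dish, and leave them unsealed. With tape, or without tape at ordinary depth, the hmbB mutant produces only barren or small, spore-poor cleistothecia. The software would measure these accurately and report a ceiling of about half the diameter the strain can attain. Normal fruiting in the parent would not expose the error. On deep, unsealed agar, a few mutant cleistothecia grow to full size, although a central grid would miss them.

The run should be arranged as follows.

1. Use the deep plates for both genotypes, and place the inocula so that each colony has a free edge. Set the focus range for the higher agar surface.
2. Incubate in the dark at 37 °C with the lids in place. Do not seal the dishes for transport or between imaging sessions.
3. Extend the scan around the whole colony perimeter, since that is where the full-sized mutant bodies form. Check the largest detections by eye to exclude touching objects counted as one.
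4. Report normal-sized and miniature cleistothecia separately. An overall mean would bury the rare class that answers his question.
5. Test viability alongside the imaging, because a large cleistothecium can still contain mostly dead spores. Two to four weeks is a reasonable harvest window to try, though the optimum is unsettled. Plate thousands of counted ascospores, combining cleistothecia as needed. If the mutant is veA+, expect about ten live spores or fewer from each, and none by week six.
6. Store the agar volume, closure, age and field position with every image.

The survey will show what size the mutant reaches under these conditions. It cannot tell whether deeper agar works by limiting oxygen or by providing more water and nutrients. Approve the run with deep, unsealed plates and a full perimeter scan.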